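A yeast geneticist would expect a degradation tag to be harmless until switched on. Yet I read that in cells dependent on the weakened kinase allele dbf2-2, the tag alone is lethal, probably because it pushes activity below what survival requires.

Likewise, an enzyme fused to a bacterial protein to report its injection into host cells can hinder that injection, depending on which end it occupies, possibly by disturbing folding. Either way, the tool changes its carrier.

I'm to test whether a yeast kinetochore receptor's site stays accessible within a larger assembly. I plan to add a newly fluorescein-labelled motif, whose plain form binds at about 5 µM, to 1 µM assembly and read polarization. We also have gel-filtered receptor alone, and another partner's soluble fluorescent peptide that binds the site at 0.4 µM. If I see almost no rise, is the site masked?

I would be reading biology into the silence of one tagged molecule, when an attachment can itself cause that silence. My fluorescein is the equivalent of those tags. It might make this motif insoluble, as labelling sometimes does to peptides. Even with a soluble tracer and an open site, only a sixth would bind. I could report masking that doesn't exist.

Trying the other end, as the microbiologists do, guarantees neither solubility nor tighter binding. Fortunately, any good ligand of the site can be my tracer. I'll use the other partner's peptide at 0.1 µM and titrate receptor and assembly side by side. With about 0.45 µM receptor, I'll add my motif unlabelled, up to 100 µM, to verify displacement. If that control works, weaker tracer binding to the assembly would support masking.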